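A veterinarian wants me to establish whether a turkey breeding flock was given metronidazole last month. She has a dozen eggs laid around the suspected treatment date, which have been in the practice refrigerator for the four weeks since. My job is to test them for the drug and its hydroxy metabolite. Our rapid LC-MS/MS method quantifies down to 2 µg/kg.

I must choose the method for what is left now. Hen eggs chilled that long keep roughly two fifths of the drug and a quarter of the metabolite, so an original 3 µg/kg of each would be near 1.2 and 0.75 µg/kg. I will freeze homogenates at −20 °C today and use a concentrating extraction validated below those levels. Turkey eggs may differ, which I can check by reassaying a positive after further storage. My report will give uncorrected values and the storage history, and explain that a negative cannot exclude treatment.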